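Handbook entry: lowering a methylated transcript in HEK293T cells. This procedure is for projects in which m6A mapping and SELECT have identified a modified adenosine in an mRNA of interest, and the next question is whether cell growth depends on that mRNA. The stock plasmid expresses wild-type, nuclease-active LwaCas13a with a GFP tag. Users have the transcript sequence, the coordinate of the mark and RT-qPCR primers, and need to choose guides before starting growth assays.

Most people would begin by choosing several unique, accessible sites anywhere along the mature mRNA, and that is correct here. A spacer needs to cover the methylated adenosine when inactive LwaCas13a is used to position a short-linked ALKBH5 catalytic domain, whose reach is very narrow. This plasmid encodes an active nuclease with no demethylase attached. It cuts the transcript, so the coordinate of the mark places no constraint on the design.

1. Select three or four 28-nt windows in exons shared by the relevant isoforms, favouring regions with little predicted structure. Accessibility affects cleavage, and guides vary in strength.

2. Search each window against the transcriptome, then use its reverse complement as the spacer. Unique sequences reduce unintended targeting.

3. Transfect each guide with the nuclease, and include a non-targeting guide to control for delivery and expression.

4. Measure the mRNA at about 48 hours by RT-qPCR against a stable reference gene, since abundance is the quantity being changed.

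5. Take the two best guides into growth assays, and confirm any phenotype by rescue, because active Cas13 can also damage bystander RNA.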